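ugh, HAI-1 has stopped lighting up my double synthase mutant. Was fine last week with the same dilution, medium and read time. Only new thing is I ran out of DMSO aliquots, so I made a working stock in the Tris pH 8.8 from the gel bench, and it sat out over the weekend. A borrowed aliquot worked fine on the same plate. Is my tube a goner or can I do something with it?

I'd bin it. A weekend at pH 8.8 and room temperature will have hydrolysed the lactone ring, and the opened form doesn't activate LuxN. The borrowed aliquot working clears your cells and medium.

- If you have powder or master stock left, make fresh aliquots in dry DMSO, at around 10 mM from powder, and store them at -20 °C. Dilute into medium on the day.
- If you have no DMSO, use water acidified to about pH 4 to 5 for a short-term stock, and keep it cold.
- If that was your last HAI-1, acid can close the ring again. Bring it to pH 2 or just below with HCl, checking with pH paper because the Tris will resist, and leave it at room temperature for about a day. Recovery may be partial, so use it only as a yes-or-no control.

If you try the rescue, run a dilution series beside the borrowed aliquot. Include the borrowed material plus the same amount of acidified Tris, so you can tell if the acid itself dims the cells.

Otherwise, ask for a little more while you reorder, since 10 µL of a 10 mM stock makes 100 mL at 1 µM. Repeat anything else you dosed from the Tris tube, because losses at that pH begin within hours.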